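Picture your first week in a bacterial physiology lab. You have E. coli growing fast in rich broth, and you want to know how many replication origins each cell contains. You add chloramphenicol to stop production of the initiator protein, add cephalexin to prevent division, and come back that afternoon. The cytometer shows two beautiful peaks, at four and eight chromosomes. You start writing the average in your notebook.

Before you finish, ask when those cells with eight chromosomes acquired eight origins. Some may have had just four when you picked up the pipette. Their ribosomes stopped almost immediately, but they were nearly ready to initiate, and in chloramphenicol they went ahead. By afternoon they had eight complete chromosomes, and they sit in that beautiful peak beside everyone else. Would leaving the flask overnight help? No, because the extra DNA is already made.

Rifampicin closes that window sooner, possibly because it also removes transcription that helps the origin fire. So tomorrow, add rifampicin at 300 micrograms per millilitre along with cephalexin at 36. Give the forks about four hours, then multiply each peak's chromosome number by its share of the cells and add up. That is the estimate you report.

Today's average is a ceiling, and it might be something like a quarter too high. Please don't just divide that away. Not every lab finds the same effect, so split tomorrow's flask, try each drug with cephalexin, and see how far apart your own means fall.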